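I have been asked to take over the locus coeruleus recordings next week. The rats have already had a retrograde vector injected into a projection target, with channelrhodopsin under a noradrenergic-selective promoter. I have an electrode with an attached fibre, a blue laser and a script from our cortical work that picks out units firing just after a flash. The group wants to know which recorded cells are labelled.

Would a labelled cell actually fire quickly enough for that script? For passive charging, latency = −τ ln(1 − ΔV/(IR)). Taking a 36 ms time constant, 220 MΩ resistance and 10 mV to threshold, I get 6 ms for a 300 pA photocurrent but 50 ms for 60 pA. Retrograde labelling gives smallish currents, so the script would select for strong expression and lose perhaps a third to a half of my light-excited units.

Cortex needs strict timing because labelled cells excite their neighbours. Noradrenergic cells here appear to inhibit theirs. I should therefore let the rate increase during long pulses decide, and count slow responders as tagged.

I will pilot these settings and then fix them:

1. I will search with light to catch silent cells, then record two minutes of baseline. I expect broad spikes and a burst followed by a pause after pinching the contralateral hindpaw.
2. I will give ten to twenty 1 s pulses at about 20 mW, 15–20 s apart, waiting longer if firing has not recovered.
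3. I will tag units whose counts consistently rise over the preceding second (paired permutation test, p < 0.01), provided evoked and spontaneous waveforms match.
4. I will call unaffected or inhibited units untagged when nearby responses show that light arrived. They may still project to the target. Only bad isolation, inconsistency or doubtful illumination makes a unit ambiguous.
5. I will give twenty pulses each of 5, 20, 100 and 200 ms, 3–5 s apart, and report latency, jitter and spike probability without withdrawing any tags.

I also need histology showing opsin only in dopamine β-hydroxylase-positive cells, unresponsive neighbours to argue against heating or arousal, and opsin-free animals for artefacts.

The loss estimate is rough, the inhibition evidence comes from young rat slices, and other labs' results are mixed. I will check the rule here by collision-testing some slow cells, plus any whose identity is critical.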